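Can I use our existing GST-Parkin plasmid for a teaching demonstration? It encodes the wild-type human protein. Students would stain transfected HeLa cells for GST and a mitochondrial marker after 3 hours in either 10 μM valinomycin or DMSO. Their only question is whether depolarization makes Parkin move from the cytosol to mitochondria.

Yes, that plasmid is fine. Tag choice becomes a problem when you use catalytically dead C431A to ask whether efficient recruitment needs enzyme activity. GST or Ash allows that mutant to build up on depolarized mitochondria, concealing a defect that shows with HA alone or EGFP. For that comparison you would need one of the latter two tags.

Your students will be looking only at wild type and asking only whether it responds to depolarization. There is no mutant defect to conceal, and wild-type Parkin also moves to mitochondria when it carries HA or EGFP. Recloning would lead the class to the same answer.

Run the two treatments on parallel coverslips, stain them together, and image them with the same settings. Have the students count the fraction of transfected cells in which GST signal overlaps the mitochondrial marker, preferably with the slide labels covered. Read an increase over DMSO as recruitment triggered by depolarization, and go ahead with the construct you have.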